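How much does a promising intermediate prove? An altered enzyme may form normal-looking assemblies in a native gel, yet show few of its usual filaments by cryo-electron microscopy. Possibly its weakened contacts give way when the sample is diluted or frozen.

Malaria parasites pulsed with dihydroartemisinin may more often carry an early sexual marker, yet produce no additional sexual forms. Perhaps the drug turns on some genes without launching development. Both signals certify less than they seem to.

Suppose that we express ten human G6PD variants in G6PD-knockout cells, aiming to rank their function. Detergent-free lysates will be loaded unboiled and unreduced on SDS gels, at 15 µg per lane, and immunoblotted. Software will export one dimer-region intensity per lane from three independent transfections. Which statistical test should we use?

The exported value records partial progress, which overstates success if a later requirement fails. Like the gel assemblies and the sexual marker, dimer may be abundant without the desired result, here catalysis. A significant increase could then be misreported as improvement.

Purified functional G6PD runs as about 70% monomer, whereas severe variants with poor structural NADP+ binding can persist as slower, probably distorted dimer. Laboratories' findings conflict, and lysates need separate validation.

Change the export before testing anything. Measure the monomer and each dimer band, dividing each by their sum. Compare fractions with wild type by one-way ANOVA and Dunnett's test. Flag excess slow dimer as a suspected defect, and check it against lysate activity normalised to G6PD abundance.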